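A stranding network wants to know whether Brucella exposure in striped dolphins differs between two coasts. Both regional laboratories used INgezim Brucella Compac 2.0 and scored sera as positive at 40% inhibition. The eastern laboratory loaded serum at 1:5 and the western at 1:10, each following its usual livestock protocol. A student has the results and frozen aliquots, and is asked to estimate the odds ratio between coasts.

**Can the existing results be compared?**

No. Both dilutions give false positives in dolphins, roughly a fifth of unexposed animals at 1:5 and fewer at 1:10, which could create an eastern excess.

**What should come before the odds ratio?**

Retest both collections at a final 1:20, using 5 µL serum and 95 µL diluent, with the same cut-off. This curbs spurious blocking, whereas 1:40 risks missing infections.

**Is that dilution settled?**

It rests on limited evidence. Check it by titrating known-negative and culture-positive dolphin sera from 1:5 to 1:40.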